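A cutoff chosen for strong signals deletes weak ones, however real they are. In metabolite mass spectrometry on TripleTOF instruments, a default intensity filter keeps most compounds' main ions but drops the fainter companion ions needed to work out their masses. Loosening later settings can't bring them back, because the filter acts first.

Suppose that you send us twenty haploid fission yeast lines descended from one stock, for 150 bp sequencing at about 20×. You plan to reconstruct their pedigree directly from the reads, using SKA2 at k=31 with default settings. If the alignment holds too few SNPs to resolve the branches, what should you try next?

Your analysis also begins with a fixed floor, below which evidence is lost to every later step. SKA2 drops k-mers seen fewer than five times, so lightly sampled variants can go the way of the faint ions, leaving distinct lines looking identical.

In bacteria at 20×, this default can remove most true SNPs. In yeast we only suspect as much, so please test it before ordering more reads. The intensity filter can be switched off, but this one must still exclude sequencing errors. Run `ska cov`, including your shallowest lines, inspect the fit and trough, and rebuild from the reads with that `--min-count`, perhaps 3. If dropout is responsible, `ska nk` totals should rise towards the genome size, and more SNPs should appear.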